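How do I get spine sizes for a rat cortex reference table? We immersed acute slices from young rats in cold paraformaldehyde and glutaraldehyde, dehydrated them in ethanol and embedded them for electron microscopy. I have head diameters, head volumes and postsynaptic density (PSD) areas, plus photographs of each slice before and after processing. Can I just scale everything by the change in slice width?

**Best answer:** Give heads and PSDs their own factors. Your processing can remove nearly half of a head's volume while leaving its PSD unchanged, perhaps because protein scaffolds resist shrinkage better than watery cytoplasm. Slice width may track neither.

Divide fresh slices from the same rats between your protocol and prompt high-pressure freezing with freeze-substitution, matching layer, resin and section orientation. Trace head area and curved PSD length in about 300 random profiles per condition. Find the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Assuming equal shrinkage in all directions, multiply diameters by S = √k and volumes by S³. Compare PSD lengths on their own.

Provisional factors are **1.22 for head diameter, 1.81 for head volume and 1 for PSDs**. They rest on limited evidence from young mouse cortex, and labs disagree, so get rat values before publishing. Check that the rescaled and frozen distributions overlap throughout and that your animals agree. If the table includes necks, keep the head factor away from them.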